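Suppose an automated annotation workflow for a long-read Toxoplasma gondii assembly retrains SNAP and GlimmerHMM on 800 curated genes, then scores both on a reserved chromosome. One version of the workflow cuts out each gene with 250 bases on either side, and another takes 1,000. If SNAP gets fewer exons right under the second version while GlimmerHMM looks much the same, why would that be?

At this training size, extending flanks from 250 to 1,000 bases lowers SNAP's exon sensitivity and specificity by up to about ten percentage points. GlimmerHMM's exon scores hardly respond. The reason is unsettled: the extra sequence might skew SNAP's model of intergenic DNA, or faulty exports might cause genes to be mislabeled or rejected.

Split the workflow's export step in two, keeping the same genes in both. Send 250-base flanks to SNAP and 1,000-base flanks to GlimmerHMM, whose per-nucleotide accuracy can suffer with short ones. Then retrain both programs.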